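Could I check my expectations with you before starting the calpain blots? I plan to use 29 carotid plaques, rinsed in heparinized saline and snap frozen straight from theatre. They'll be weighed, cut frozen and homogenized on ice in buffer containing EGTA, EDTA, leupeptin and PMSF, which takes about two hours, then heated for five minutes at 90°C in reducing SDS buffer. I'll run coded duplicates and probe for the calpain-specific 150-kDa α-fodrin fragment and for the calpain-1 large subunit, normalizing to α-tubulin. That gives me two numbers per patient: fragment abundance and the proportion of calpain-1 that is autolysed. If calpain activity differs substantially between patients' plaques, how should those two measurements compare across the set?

I start from the link between the readouts: calpain-1 autolyses as it activates, and active calpain cuts fodrin. My main question is whether two hours of preparation could generate both signals artificially.

Soluble calcium, at roughly a few millimolar in tissue, falls to tenths of a millimolar in a tenfold homogenate, well below a typical 5 to 10 mM of chelator. Calcified plaque is less comfortable. If 100 mg contains 10 mg of apatite, that is roughly 100 µmol of calcium against 5 to 10 µmol of chelator in a millilitre, so the chelator could eventually run out. However, the mineral dissolves slowly in cold, neutral buffer, and the released phosphate holds free calcium down.

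PMSF decays in water, but it contributes little against calpain anyway. Leupeptin lasts, and at a usual 10 to 100 µM it is roughly a hundredfold or more above both its inhibition constant and the likely enzyme concentration. Ice slows catalysis by perhaps another tenfold. To reorder the patients, cleavage would have to overcome all these protections and rival what accumulated at body temperature, which I think unlikely.

I also wonder about different lifetimes. Autolysed calpain is unstable while the fragment can persist, and calpain-2 makes the fragment too. Those effects should add scatter without reversing the relationship.

So I expect a positive, imperfect correlation: plaques with a larger autolysed proportion, measured as the 76 and 78 kDa forms over total large subunit, should generally contain more 150-kDa fragment. I would proceed as planned.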